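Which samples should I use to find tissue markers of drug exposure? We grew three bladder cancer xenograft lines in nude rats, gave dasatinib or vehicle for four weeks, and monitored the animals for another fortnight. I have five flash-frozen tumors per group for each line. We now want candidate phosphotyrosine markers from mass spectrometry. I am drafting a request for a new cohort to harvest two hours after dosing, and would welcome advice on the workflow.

Best answer: Samples like yours arise when an efficacy experiment ends with an observation period, leaving tissue collected long after the drug has left the blood. It is easy to write them off. However, following weeks of dasatinib, xenografts can keep a suppressed Src family signature for one to three weeks. Hold the animal request and run what you have, expecting a decrease.

Your group sizes are adequate. Pull the records for tumor size and days off drug, and make sure freezing was immediate, since ischemia distorts phosphotyrosine.

Digest the tissue, label with isobaric tags, immunoprecipitate with phosphotyrosine antibodies, and follow with metal affinity enrichment. Save the immunoprecipitation supernatant and use its channel medians to correct loading. If many sites have dropped, normalizing to the enriched fraction could hide your result.

Lines have very different baselines, so compute log2(treated intensity / mean vehicle intensity) site by site within each. Test across lines with Benjamini–Hochberg adjustment, then check that all three agree in sign.

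Your leading candidates are the Src family kinases together with substrates such as CDCP1, tensin, annexin, delta-catenin and protein kinase C delta. Submit the decreased phosphoproteins to kinase enrichment. Ephrin receptors and DDR1, which dasatinib also inhibits, should be down too, while tumors given an unrelated drug should look different. Check that size, total protein levels or immune infiltration do not account for the change.

RNA sequencing is no shortcut, as it may show no common response in these same tumors. Nor do lowered sites prove benefit, because they can appear despite regrowth. For a tentative look at dependence, run kinase enrichment on sites exceeding the cohort mean by more than 1.5-fold in a line's vehicle tumors.

Support for persistence is limited to one regimen in breast models, so measure its size in your rats. Establishing its duration and cause would take scheduled harvests and tumor drug levels.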